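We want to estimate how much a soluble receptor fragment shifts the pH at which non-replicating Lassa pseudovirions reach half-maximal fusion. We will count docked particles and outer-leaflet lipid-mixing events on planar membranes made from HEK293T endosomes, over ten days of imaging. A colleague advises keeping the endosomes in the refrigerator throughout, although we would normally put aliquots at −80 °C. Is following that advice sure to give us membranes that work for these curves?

Yes, for this system and schedule. A sound preparation kept at 4 °C supports fusion for two weeks, losing about a quarter of its activity. Endosomes frozen at −80 °C give malformed membranes that dock particles normally and support no fusion. The mechanism has not been established, but the procedure follows from how the counts arise.

Let D be the number of docked particles and N the number that fuse. As a simple model, write

N = D × m × p(pH),

where m is the membrane's ability to support fusion and p is the pH response that you want. The measured fraction is then F = N/D = m × p(pH).

Freezing leaves D normal while taking m to essentially zero. Counting docked particles therefore reveals nothing wrong, yet F is flat at every pH and has no midpoint to fit.

Refrigeration keeps m usable but lets it drift downward. If you measure one end of a curve on day one and the other on day ten, that drift distorts its shape. Within one day and preparation, m is approximately shared, so it cancels in F(pH)/F(plateau). This gives the working steps.

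1. Ask the person isolating the endosomes to put them at 4 °C and never freeze them.
2. Finish within two weeks of isolation, and arrange a new preparation if the work overruns.
3. Begin each session by checking that the membranes are smooth and that docked particles fuse in an untreated acidic control.
4. Collect complete curves with and without the fragment on the same day, from the same stock.
5. Fit each curve with its own plateau and calculate shift = midpoint with fragment − midpoint without it. Do not insert a 25% correction, since that figure is not a measurement of your m.

Refrigerate the stock, and report the average of the same-day shifts.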